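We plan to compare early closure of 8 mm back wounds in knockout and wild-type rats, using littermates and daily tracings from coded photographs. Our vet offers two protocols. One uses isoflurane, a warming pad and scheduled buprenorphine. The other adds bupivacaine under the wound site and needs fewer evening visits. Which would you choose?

Biased tracing is the usual worry, but your coded photographs deal with that. I am more interested in the drug that one protocol puts into the very tissue you measure. When handling pushes controls in the direction expected of the experimental group, a true difference can disappear. In calcium imaging, for instance, adding plain buffer can excite sensitised neurons, so a cutoff based on that blank hides real drug responses.

Your wild types are the blank, and if the injection slows them to the knockouts' pace, you could wrongly decide that the gene is unnecessary. In mice, local bupivacaine can hold back closure for days and abolish a genotype gap, although both groups receive it and finish healing on time. Findings differ among labs, and in rats this is only a suspicion.

Choose the first protocol, bearing in mind that systemic analgesics may also influence healing. Before adopting the second, randomise both genotypes to bupivacaine or saline, keeping buprenorphine throughout, and compare days 0–5. Slower wild types and a narrower gap with the drug would indicate masking.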